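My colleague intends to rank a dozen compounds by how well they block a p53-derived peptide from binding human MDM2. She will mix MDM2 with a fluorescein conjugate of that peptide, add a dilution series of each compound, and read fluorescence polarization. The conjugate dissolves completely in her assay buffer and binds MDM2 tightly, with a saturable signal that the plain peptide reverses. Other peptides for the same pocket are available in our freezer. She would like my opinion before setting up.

Her plan is sound. The question to ask of any displacement assay is whether the peptide of interest makes a usable tracer. Some bind so weakly that they remain mostly free unless a great deal of protein is added, and people find in practice that others stop dissolving once they carry a dye. In those cases it pays to label a different partner for the same site and use the original as an unlabeled competitor.

Her conjugate is both soluble and tight-binding, so neither difficulty applies. Borrowing a peptide from the freezer would only add the assumption that whatever displaces it also blocks hers. It could also miss compounds that block hers selectively.

She should set MDM2 to give about half-maximal binding and hold protein, tracer and solvent constant across each series. Tracer alone defines the free signal, the plain peptide is the positive control, and a nonbinding peptide is the negative control. She can then fit the displacement curves and rank the compounds. I recommend going ahead with her own labeled peptide.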